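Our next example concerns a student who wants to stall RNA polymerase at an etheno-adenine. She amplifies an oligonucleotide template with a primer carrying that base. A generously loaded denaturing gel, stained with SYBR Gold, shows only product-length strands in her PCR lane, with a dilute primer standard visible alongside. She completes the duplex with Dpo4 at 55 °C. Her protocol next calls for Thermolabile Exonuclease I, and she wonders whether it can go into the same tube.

Notice that her PCR lane has no primer band, on a gel sensitive enough to show the dilute standard. Same-tube digestion causes trouble when leftover primers pair on cooling and Dpo4 extends them into nuclease-resistant dimers. Her polymerase is still active, but PCR has used up essentially all the material from which those dimers would form.

So she can go ahead without an intervening column. She cools the reaction, adds 0.5 µl of exonuclease per 100 µl, and incubates for 4 minutes at 37 °C before the usual heat inactivation and final purification.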